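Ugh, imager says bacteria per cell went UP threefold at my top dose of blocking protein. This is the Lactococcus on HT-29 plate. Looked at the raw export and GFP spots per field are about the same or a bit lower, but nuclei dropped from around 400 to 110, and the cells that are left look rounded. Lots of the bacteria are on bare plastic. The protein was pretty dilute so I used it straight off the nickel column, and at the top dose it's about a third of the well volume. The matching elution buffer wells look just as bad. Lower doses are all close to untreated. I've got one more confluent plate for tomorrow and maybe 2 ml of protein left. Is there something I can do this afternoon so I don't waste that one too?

Yes, buffer exchange the protein this afternoon. Your elution buffer is stripping the cells, probably through imidazole and salt, and losing nearly three quarters of the nuclei explains the threefold rise.

- Run it through a PD-10 or spin desalting column equilibrated in PBS or serum-free assay medium. The spin format avoids further dilution.
- Alternatively, use a centrifugal concentrator with a cutoff at most half the protein's mass, doing three rounds of tenfold dilution and reconcentration. Try a little first in case it precipitates.
- Spin out any debris and remeasure, aiming for a stock that makes up no more than 10% of the well. Choose PBS if you're reading A280.
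- If you can spare two wells, test the top dose and matching buffer today for the full incubation and look for rounding.

Tomorrow, keep the buffer volume equal across wells, count only bacteria on cells, and check nuclei per field before trusting the ratio. If you can't exchange it, use only the doses whose buffer controls looked healthy, though these showed no blocking, so splitting the cells and waiting may be the better use of your protein.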